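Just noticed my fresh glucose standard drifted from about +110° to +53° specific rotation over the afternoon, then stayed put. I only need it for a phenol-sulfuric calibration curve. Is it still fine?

Yes, it's fine. That's mutarotation: crystalline α-D-glucose starts at about +112° and equilibrates in water to roughly 36% α and 64% β, which reads +52.7°. No glucose has been lost, and both anomers give the same colour with phenol-sulfuric acid, so go ahead with your curve.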